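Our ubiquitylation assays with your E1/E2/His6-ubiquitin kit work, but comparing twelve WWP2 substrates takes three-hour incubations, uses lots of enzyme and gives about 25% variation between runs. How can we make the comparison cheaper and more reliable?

I'd switch to small, short reactions run side by side, and check whether WWP2 autoinhibition explains the three hours. Full-length WWP2 is restrained by the linker between WW2 and WW3, so relieving this could save the most enzyme.

- Try a linker-deleted construct that retains all four WW domains. An NDFIP1 fragment also activates WWP2, but can compete with substrates.
- Use untagged ubiquitin for the ranking. A His6 tag can suppress modification of one substrate while sparing another, a bias that replicates won't reveal. This may not apply to WWP2, so compare both forms at equal concentrations on a weak and a strong substrate. To keep using the kit's ubiquitin, check all twelve.
- Start with 10 µl reactions containing 50 nM E1, 0.5 µM E2, 1 µM substrate, 50 µM ubiquitin, 2 mM ATP and 5 mM MgCl2 at 30°C. Titrate WWP2 from 50 to 300 nM.
- Sample one strong and one weak substrate at 0, 5, 15 and 30 minutes, then choose a time when both are still linear.
- Run all twelve from one master mix made with single-use enzyme aliquots. Add ATP last, so WWP2 cannot ubiquitylate itself beforehand.
- Measure the modified fraction per lane, ideally with fluorescently labelled substrates to avoid transfer variation. Anti-His and anti-ubiquitin signals also include WWP2 autoubiquitylation.

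Normalise to the same reference substrate on every gel, repeat on three days, and confirm the best and worst substrates with wild-type WWP2, since activation could alter the ranking.

If a new construct isn't practical, combine two or three substrates carrying different dyes per tube. This saves enzyme and cancels tube variation, though it measures preference under competition.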